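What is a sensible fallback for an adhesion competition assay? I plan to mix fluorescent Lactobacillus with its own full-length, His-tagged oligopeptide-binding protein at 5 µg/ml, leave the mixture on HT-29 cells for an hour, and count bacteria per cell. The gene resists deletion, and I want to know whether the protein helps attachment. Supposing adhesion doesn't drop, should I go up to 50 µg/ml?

Best answer: Before changing the dose, consider that your competitor still has all its parts, including any that stick to the surface it came from. Competition requires a molecule that occupies a site and offers nothing further to hold. If it can also catch the thing you want displaced, it works as glue.

Your protein could be gluing lactobacilli onto HT-29 cells, hiding whatever inhibition it causes. Going to 50 µg/ml might add more glue and persuade you to abandon a real adhesin. Such bridging can lift Lactobacillus adhesion at least tenfold, though nobody knows how many strains do it.

Use the tag to measure binding to bacteria and to HT-29 cells separately by flow cytometry, against antibody alone. If both stain, make a truncated competitor, trying removal of the N-terminal region first. It must still stain the cells and leave bacteria at background, since even weak bacterial binding can double adhesion.

Then run fragment, full-length protein and an irrelevant protein together at 0.1–10 µg/ml. Raise the fragment's dose if it hasn't saturated the cells. More adhesion with the whole protein and less with the fragment would support both bridging and a role in attachment.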